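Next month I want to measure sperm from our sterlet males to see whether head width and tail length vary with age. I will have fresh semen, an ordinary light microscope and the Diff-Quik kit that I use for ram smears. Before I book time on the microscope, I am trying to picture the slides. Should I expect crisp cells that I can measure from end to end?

I shouldn't count on it. Standard Diff-Quik swells heads in fresh Russian sturgeon semen, and brief dips leave tails barely visible. Spermac works there. Sterlet has similar staining difficulties, but I need to check what carries over.

I will split one sample among Diff-Quik, an unstained, unactivated phase-contrast mount and the full Spermac protocol (5 minutes of fixative, 15 drying at 37 °C, then 1 each in A, B and C with tap-water washes). After measuring about 30 heads and tails from each on coded images, I will keep Diff-Quik if it matches the unstained cells and switch if only Spermac does.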